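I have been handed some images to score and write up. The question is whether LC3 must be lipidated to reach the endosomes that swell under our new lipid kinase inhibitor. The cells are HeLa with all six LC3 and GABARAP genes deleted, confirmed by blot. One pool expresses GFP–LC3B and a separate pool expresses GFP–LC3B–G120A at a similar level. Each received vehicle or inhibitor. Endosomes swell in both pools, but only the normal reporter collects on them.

Before I trust a diffuse mutant, I should ask whether anything else could be keeping it off the membrane. In wild-type cells I would have a candidate. They make their own untagged, lipidated LC3, which might take the available sites ahead of G120A. The mutant can then look unrecruitable even though it would form puncta in cells unable to lipidate LC3. With a new compound in that background, I would need both reporters in an ATG5 knockout.

These cells, however, have no endogenous LC3 or GABARAP proteins. The reporters are also in separate pools, so the mutant never shares a cell with a version that can be lipidated. It already has the endosomes to itself, and it still stays diffuse.

The ordinary comparison will do. I will score the images blind, count endosome-associated puncta per cell, subtract each pool's vehicle mean from its treated mean, and compare the increases across independent experiments. If the counts match what I see by eye, I will report that the data support a lipidation requirement in these cells.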